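Parasitologists might reasonably expect a male-sterility mutation to stop mattering once fertilization is over. Yet in rodent malaria crosses, a map2 deletion falls below its predicted share inside mosquitoes, possibly because the gene has another job in later development.

An extra job is better established in TDP43. Removing all aromatic residues from its disordered segments seems to show that splicing needs droplets, but two of them support splicing separately. Both cases warn that a deliberate lesion can reach beyond its purpose.

**A worked example**

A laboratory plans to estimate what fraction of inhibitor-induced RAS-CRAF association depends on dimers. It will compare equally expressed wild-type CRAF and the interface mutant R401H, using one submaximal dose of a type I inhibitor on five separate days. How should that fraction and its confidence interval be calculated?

Taking one minus the mutant-to-wild-type ratio assigns every consequence of the mutation to dimerization. Drug binding, like later parasite development or splicing support, could be a hidden second loss that inflates the fraction. In the related kinase BRAF, the equivalent mutation, R509H, weakens type I binding about four- to sevenfold. For CRAF this remains a suspicion, but no confidence interval would expose it.

Before calculating anything, measure this compound's affinity for both purified CRAF kinase domains, without borrowing BRAF's shift as a correction. If the mutant binds more weakly, extend the doses and confirm comparable occupancy in cells. Estimate the fraction only where occupancy matches and a dimerization assay shows that mutant dimers are gone.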